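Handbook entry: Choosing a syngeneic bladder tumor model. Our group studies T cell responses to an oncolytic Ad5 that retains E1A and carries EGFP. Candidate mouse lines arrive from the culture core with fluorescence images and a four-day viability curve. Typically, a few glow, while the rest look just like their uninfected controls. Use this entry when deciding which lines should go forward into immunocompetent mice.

1. Retest the dark lines too. Infection can stall after early gene expression, so cells without EGFP, hexon or killing may still form responsive tumors.
2. Apply 0, 10, 100 and 1,000 PFU per cell. Include A549 cells to verify the assay and an immediately washed sample to reveal carryover.
3. Blot for E1A at 24 and 48 hours, because new E1A demonstrates entry. Settle faint bands by RT-qPCR with a no-reverse-transcriptase control.
4. **Keep every line that makes E1A.** Reject only those negative at the top dose when A549 is positive.
5. Stain live cells for MHC I and CD80 at about 100 PFU per cell. Never gate on EGFP, since dark cells can raise both.
6. Follow transgene, hexon and viability for four days, because payload, spread and lysis studies require more than entry.
7. Compare vehicle, live, UV-inactivated and unarmed virus in mice, adding CD8 depletion to test immune dependence. Support for this approach is narrow, so each pairing needs confirmation.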